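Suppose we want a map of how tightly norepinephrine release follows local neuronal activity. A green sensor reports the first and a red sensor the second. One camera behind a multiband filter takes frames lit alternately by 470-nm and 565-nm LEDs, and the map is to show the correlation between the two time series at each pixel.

Ordinarily one correlates the two stacks directly, but that counts any shared fluorescence as biological coupling. Each frame sums everything its LED excites. Writing G and R for each sensor's signal under its own LED, the blank-subtracted frames are

F470 = G + aR and F565 = R + bG.

Even for independent G and R, their covariance is a·Var(R) + b·Var(G).

Blue light excites red sensors directly, so a is typically several percent. Measure it as purified red protein's blank-subtracted 470/565 ratio and, if aR is appreciable beside G, use F470 − a·F565.

That subtraction requires bG to be negligible, which weak green absorption at 565 nm seems to promise. Yet a 565-nm LED can have a second peak near 425 nm that slips through its excitation filter, possibly enough to raise b. Fit a 450-nm excitation longpass as inexpensive insurance, then image a green-only specimen and matched blank at working settings:

b = (specimen565 − blank565)/(specimen470 − blank470).

Multiply b by your experiment's G. If that is appreciable beside R, compare with and without the longpass to locate the source before mapping. If it is negligible, take F565 as R and compute the map.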